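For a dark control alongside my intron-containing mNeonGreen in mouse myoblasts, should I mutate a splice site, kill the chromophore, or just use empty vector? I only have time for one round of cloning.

Kill the chromophore and leave the intron intact. That gives you a reliably dark construct with essentially the same transcription, splicing and transfection burden as your reporter.

Change the chromophore's central tyrosine to alanine or glycine, altering at least two bases. Locate it from an annotated mNeonGreen sequence, since the numbering differs from EGFP, and check that the change neither touches the splice junction nor creates a predicted splice site. Use site-directed mutagenesis with about 1 to 10 ng of template and a thorough DpnI digest, then send three clones for whole-plasmid sequencing.

The other options suit different purposes:

- A splice-site mutant is better if you need to show that fluorescence depends on splicing. Change both bases of the donor GT, since consensus flanks can keep a single mutant splicing and many transfected cells green. Cryptic sites can also leak, so disable the acceptor too and make sure retention introduces a stop.
- Empty vector is adequate for simply setting a gate, though it doesn't match the expression burden. It needs no cloning, so include it as your fallback.

Myoblasts often transfect modestly, so cotransfect a red marker at about a tenth of the total DNA to show that your dark cells received plasmid. Read at 24 to 48 hours while they are still subconfluent. Among red cells, the mutant's green signal should overlap that of empty vector.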